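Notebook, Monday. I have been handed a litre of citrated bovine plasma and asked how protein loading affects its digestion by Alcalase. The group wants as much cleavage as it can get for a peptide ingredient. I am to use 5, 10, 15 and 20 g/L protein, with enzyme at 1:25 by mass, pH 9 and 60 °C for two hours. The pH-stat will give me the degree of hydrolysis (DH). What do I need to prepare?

What catches my eye is that this plasma has had nothing done to it beyond adding citrate and removing the cells. In that state it gives about a third less DH than dialysed plasma at 5 g/L, and about half as much at 20 g/L.

If I only diluted it, I would see DH falling at high loading and be tempted to blame substrate inhibition. The 5 and 10 g/L runs would roughly agree, and I would call that the ceiling. Both readings would be wrong, because after dialysis the trend disappears and DH is nearly 20% throughout. Nobody needs the plasma left untreated, so my order of work is this.

First, I will load it into cellulose tubing with a 14 kDa cutoff and dialyse it cold against distilled water. I will keep changing the water until conductivity stays below 1 µS/cm. This includes the plasma for the weakest reaction.

A desalting column would be faster, but I can't count on it. Salts might be suppressing the digestion, or dialysis might be precipitating or inactivating the plasma's own protease inhibitors, in which case low conductivity alone would not be enough.

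Second, I will assay protein again, since the original concentration will no longer apply.

Third, I will calculate everything from that new value. Stock volume equals target concentration times reaction volume, divided by stock concentration. My 100 mL reactions will contain 0.5, 1.0, 1.5 and 2.0 g of protein, so they need 20, 40, 60 and 80 mg of enzyme.

Fourth, I will bring each to 60 °C and pH 9, add Alcalase, record base consumption for two hours and convert it to DH.

When I report, I should mention that lower loading still yields a larger share of small peptides, even at equal DH. The plasma goes into tubing today, and I will book the titrator once the conductivity is down.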